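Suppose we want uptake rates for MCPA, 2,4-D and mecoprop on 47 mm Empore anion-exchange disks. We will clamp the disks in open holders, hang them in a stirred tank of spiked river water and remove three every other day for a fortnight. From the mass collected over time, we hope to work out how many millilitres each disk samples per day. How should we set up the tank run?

Before anything goes into that tank, put a 0.2 µm polyethersulphone (PES) membrane over each disk. You would expect a bare disk to last the fortnight, but it can start weakening after about a week, making your later time points awkward to process. The evidence is anecdotal and confined to the laboratory, but the membrane is cheap and doesn't noticeably delay herbicide uptake. If you need bare disks, test their durability in your water and begin with one-to-four-day screening, a window still unproven outdoors. For our calibration, we cover them.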